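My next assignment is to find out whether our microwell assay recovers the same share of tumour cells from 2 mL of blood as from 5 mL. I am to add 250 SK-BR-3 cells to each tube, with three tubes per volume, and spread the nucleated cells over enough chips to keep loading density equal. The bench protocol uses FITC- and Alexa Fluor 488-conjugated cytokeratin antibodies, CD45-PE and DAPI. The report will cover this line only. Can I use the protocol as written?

I would distrust this cocktail if I were spiking a lung cancer line with little cytokeratin. When those cells are added to blood and counted on a microwell chip, directly conjugated antibodies miss around 90% of them, and it takes unlabelled primaries with a fluorescent secondary to reach half to three-quarters.

My cells, however, are SK-BR-3. They are rich in cytokeratin, direct staining is adequate for them on these chips, and adding a secondary brings no clear gain. Since I am making no claim about any other line, the bench protocol suits the job.

1. I will prepare one well-mixed cell suspension, count it and deliver 250 cells into each of the six tubes. All the blood will come from one donor, and I will keep the protocol's usual unspiked control.
2. I will prepare the nucleated cells in the same way for both volumes, alternating between them so that neither group waits longer.
3. I will load the chips at equal density, let the cells settle, and fix and permeabilise them.
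4. I will apply the conjugated cytokeratin cocktail, CD45-PE and DAPI at our normal concentrations, then incubate and wash as written.
5. I will image every chip at the same exposure, using the unspiked blood to set the positive threshold.
6. I will count objects that have a nucleus, show cytokeratin and lack CD45, adding together all chips from the same tube.
7. I will calculate percentage recovery as 100 × count / 250 for each tube, then report the mean and spread for each volume.

If recovery is consistently lower from 5 mL, beyond the variation between tubes, I will read that as poorer performance with the larger sample. I am going ahead with the direct stain we already have.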